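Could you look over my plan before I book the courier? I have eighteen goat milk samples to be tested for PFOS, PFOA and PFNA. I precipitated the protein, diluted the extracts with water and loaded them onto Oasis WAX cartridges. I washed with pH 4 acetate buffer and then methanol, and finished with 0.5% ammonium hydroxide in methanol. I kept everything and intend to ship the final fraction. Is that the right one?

Yes, ship the ammoniated methanol. An organic wash becomes a concern with amine-coated magnetite (Fe3O4-PSA), from which solvent alone can release long-chain PFAS before any base is added. You used weak anion-exchange cartridges. Their protonated amines hold your three acids through the buffer and plain methanol, and ammonia then removes that charge and frees them. There is therefore no reason to pay for analysis of the washes. Pack the final eluates in polypropylene vials without PTFE liners, and include your usual procedural blank and spiked milk control.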